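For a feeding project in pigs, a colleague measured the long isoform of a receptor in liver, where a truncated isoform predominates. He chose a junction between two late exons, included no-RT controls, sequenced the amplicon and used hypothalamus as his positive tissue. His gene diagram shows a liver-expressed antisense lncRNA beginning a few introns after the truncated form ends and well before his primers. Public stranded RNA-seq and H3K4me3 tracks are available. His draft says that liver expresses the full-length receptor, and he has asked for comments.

The controls show that liver contains a spliced RNA carrying those two exons. They leave open where it begins. An antisense promoter can work in both directions, sending out a sense RNA that attaches an unannotated first exon to the host's later exons. Such an RNA would pass every check he made, and strand-specific reverse transcription too. Hypothalamus would give no warning if the promoter is off there.

The essential revision is an assay whose forward primer sits upstream of the lncRNA's promoter, reading in the receptor's direction.

First, he should mark the truncated form's last exon and use the H3K4me3 track to place the promoter. He should then search the liver reads for sense coverage starting next to it and a new exon spliced into the receptor. All exons after such a join are ambiguous.

For this layout, I would put the forward primer in the host exon before the promoter and the reverse in a host exon after it. The truncated form ends too early to amplify, and the internal RNA starts too late. Requiring the spliced product also excludes unspliced antisense RNA running through the region.

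He should then run both pairs on both tissues and calculate, for each pair, Q = E^(hypothalamus Cq − liver Cq). E is the measured amplification factor, which is 2 for perfect doubling. If the late-exon Q greatly exceeds the bridging Q, an internal start is likely, and he should confirm it by 5′ RACE. The words "full-length" also need long-range PCR, long reads or a protein of the right size, because intermediate isoforms may cross the bridge.

My concern rests on mouse cardiac Trdn and may not hold for this pig gene. If liver proves to make no internal sense RNA, he can keep his primers.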